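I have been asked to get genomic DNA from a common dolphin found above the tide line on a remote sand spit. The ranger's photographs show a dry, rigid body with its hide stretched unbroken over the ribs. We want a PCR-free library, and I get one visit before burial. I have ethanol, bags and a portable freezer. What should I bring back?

Most people would take skin, which yields more and purer DNA. But concentration does not predict fragment length, and this library needs length. In a mummified animal, muscle can hold more intact DNA, probably because it escapes sun and weather. I will cut deep back muscle and freeze it at −20 °C without ethanol, since room-temperature ethanol can leave shorter fragments. Yield may be low, so I will take enough for several extractions. Findings differ between labs, so I will also collect skin and compare both on a gel before choosing.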